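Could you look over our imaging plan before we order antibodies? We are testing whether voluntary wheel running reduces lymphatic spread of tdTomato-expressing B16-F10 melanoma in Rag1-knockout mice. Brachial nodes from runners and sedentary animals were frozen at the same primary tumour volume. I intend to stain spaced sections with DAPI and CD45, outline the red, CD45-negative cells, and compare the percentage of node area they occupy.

Proceed with that design. My concern in antibody-producing hosts would be tdTomato collecting on follicular dendritic cells, which also lack CD45 and make tumour-free nodes look involved. Rag1 knockouts have no mature B cells, antibodies or developed follicular dendritic networks, so you need not buy CD21/35 and IgD antibodies to locate them.

Code the slides, then outline nucleated, CD45-negative cells that are red throughout their cytoplasm, ignoring specks within macrophages as usual. For each animal, divide summed tumour area by summed node area and multiply by 100. Compare those percentages between runners and sedentary mice.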